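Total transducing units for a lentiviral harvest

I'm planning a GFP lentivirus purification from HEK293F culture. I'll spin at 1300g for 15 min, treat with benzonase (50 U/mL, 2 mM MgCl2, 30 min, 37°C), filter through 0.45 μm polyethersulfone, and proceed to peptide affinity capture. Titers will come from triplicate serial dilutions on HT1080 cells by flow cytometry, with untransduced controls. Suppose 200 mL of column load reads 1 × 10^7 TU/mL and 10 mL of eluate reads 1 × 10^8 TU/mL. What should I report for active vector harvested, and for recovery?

Total transducing units are titer multiplied by volume. The column load contains 200 mL × 1 × 10^7 TU/mL, or 2 × 10^9 TU, and the eluate contains 10 mL × 1 × 10^8 TU/mL, or 1 × 10^9 TU.

The load is titered after clarification, so could it seriously understate what you harvested? That would require a large loss in steps that are all gentle. A 15 min spin at 1300g pellets cells and debris but is far too weak to sediment free particles of roughly 100 nm. Those particles pass readily through 0.45 μm pores, and polyethersulfone binds little protein. Benzonase cannot reach the packaged genome, and 30 min at 37°C is short compared with a vector half-life of several hours or more. Any loss should be modest and probably comparable to the variability of the titer assay. It also cannot affect the column recovery, because both measurements are made after those steps.

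Recovery is therefore the eluate total divided by the load total. The titer rises tenfold while the volume falls twentyfold, so half of the activity is retained.

**Report 2 × 10^9 TU of active vector in the clarified harvest and 1 × 10^9 TU in the eluate, as titered on HT1080 cells, giving 50% recovery across the affinity step.**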